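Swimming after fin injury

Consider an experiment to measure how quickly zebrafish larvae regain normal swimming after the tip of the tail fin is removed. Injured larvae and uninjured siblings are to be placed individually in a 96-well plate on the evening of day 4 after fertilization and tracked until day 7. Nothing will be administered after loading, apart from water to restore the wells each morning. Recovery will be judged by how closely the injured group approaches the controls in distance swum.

A hasty analysis could report recovery when the controls had merely slowed down. Larvae in open wells refilled daily behave less robustly, and sustain their activity for less time, than larvae in sealed plates. The gap between groups could thus narrow without any healing.

Sealing causes no noticeable harm and yields usable recordings over days 4 to 7. Place one larva per well in E3 medium, apply optical adhesive film, and record without lifting it or adding water. Some wells will trap bubbles and must be excluded, so load spare larvae in both groups.

Whether this improves a particular assay has to be checked at the bench. Divide one clutch between sealed wells and open wells refilled daily, including injured and uninjured larvae in each, and record them together for the full three days. Compare survival, day 7 activity and day/night contrast, and count the wells lost to bubbles. If the sealed larvae perform at least as well and enough remain, run the recovery experiment sealed. If not, change the film or retain the refills.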